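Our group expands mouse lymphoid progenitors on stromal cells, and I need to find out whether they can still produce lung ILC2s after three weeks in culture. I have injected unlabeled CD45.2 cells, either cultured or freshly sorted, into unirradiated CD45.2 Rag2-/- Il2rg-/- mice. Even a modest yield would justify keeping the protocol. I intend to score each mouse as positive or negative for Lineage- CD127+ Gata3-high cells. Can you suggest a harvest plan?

Scoring that way could approve a culture that yields no ILC2s at all. The recipients themselves may carry a few immature Lineage- CD127+ lung cells, including Gata3-high ones, and nothing in your panel separates them from the injected cells. This background rests on limited flow data and does not show up in every laboratory, so find out whether your mice have it.

Harvest uninjected animals from the same colony alongside both groups. Add ST2 and CD25, which the residual cells lack, and require both after gating Lineage- CD127+ Gata3-high RORγt- events. Uninjected lungs should leave this gate virtually blank, while fresh progenitors should populate it. Score a mouse as positive only when its absolute count stands well above the uninjected range, and report frequencies too.

Look for independent evidence of engraftment, such as B or T cells if your progenitors can make them. If cultured-cell recipients have only Gata3-high cells without the maturity markers, leave them unscored and repeat with labeled progenitors to distinguish stalled donor cells from residents.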